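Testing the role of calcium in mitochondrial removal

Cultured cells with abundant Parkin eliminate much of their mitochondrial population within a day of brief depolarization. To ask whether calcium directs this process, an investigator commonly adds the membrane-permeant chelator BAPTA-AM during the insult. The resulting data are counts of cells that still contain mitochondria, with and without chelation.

These counts can indicate a mitophagy-specific requirement only if general autophagy still works, and the customary 10 µM BAPTA-AM can suppress it. Titrate the chelator first, with and without depolarization. At each dose, measure loading-normalized LC3-II with and without bafilomycin A1 (200 nM, about 2 h). The difference is autophagic flux. Interpret clearance only where this difference stays near the vehicle value. In Parkin-expressing RPE1 cells, 5 µM can reduce clearance without detectably impairing flux, but the evidence is narrow, so repeat the titration in each cell line.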